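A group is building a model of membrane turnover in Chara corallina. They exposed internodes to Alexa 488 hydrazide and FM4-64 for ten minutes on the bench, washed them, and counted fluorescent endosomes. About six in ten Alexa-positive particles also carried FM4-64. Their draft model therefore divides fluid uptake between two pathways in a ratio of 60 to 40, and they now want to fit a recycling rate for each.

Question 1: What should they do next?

Answer: They should remeasure overlap after loading both dyes together for 45 minutes on ice, before fitting any rates. Dyes of different charge and size may pass through the wall at different speeds. In a warm cell, vesicles that bud before both have arrived carry one label, so a single pathway can look like two. Cold holds endocytosis back until both dyes are in place, provided that neither is left out until warming.

Question 2: How should they obtain the new measurement?

Answer: A day or more ahead, they make a chloroplast-free window, roughly 200 by 150 µm, with three minutes of intense blue light. They cool the internodes in artificial fresh water for ten minutes, then give the 45-minute incubation on ice in 2 mM Alexa 488 hydrazide with 10 µM FM4-64. Next they rinse in ice-cold medium without dye, trying ten minutes first. A cell examined straight away should lack cytoplasmic puncta, though some wall staining is normal.

After about 40 minutes at room temperature, they image the flowing endoplasm through the window, fast enough that particles coincide in the two channels. Each cell's score is its number of double-labelled puncta divided by its total of Alexa-positive puncta. Intensity correlation is reported separately because it measures something different. They also score bench-loaded cells given the same chase.

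Question 3: How does the outcome determine the model?

Answer: If nearly all Alexa-positive endosomes carry FM4-64 after cold loading, the 60 to 40 split probably came from staining or detection. Rates fitted to it would have no clear biological meaning, and one pathway is the sensible starting model. If many Alexa-only particles remain, the group should prolong cold loading until the score stops rising and confirm that faint FM4-64 is detectable before adding a second pathway. The wall's role rests on thin evidence, and the comparison changes loading time along with temperature. Even high overlap leaves room for some sorting, and the earliest vesicles go unobserved.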